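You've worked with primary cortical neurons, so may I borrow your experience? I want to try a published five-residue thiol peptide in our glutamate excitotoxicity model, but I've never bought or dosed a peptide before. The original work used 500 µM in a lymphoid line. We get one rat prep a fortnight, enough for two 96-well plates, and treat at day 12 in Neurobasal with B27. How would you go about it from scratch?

I'd spend the first prep finding a tolerated peptide dose and a reliable insult. The lymphoid dose may not transfer, particularly as thiols can potentiate NMDA receptors.

1. Order exactly the published molecule, asking the authors about end caps and redox state. Write any N-acetylation and C-amidation on the order and check the certificate, since suppliers leave the ends free by default, and a peptide with terminal cysteines that protects when capped may damage cells when uncapped. Get 20 mg at 95% purity or better, as the acetate, with net peptide content, plus a cysteine-to-serine control with the same ends. Request 1 mg vials so you can dissolve it fresh.
2. Store it dry at -20 °C. Make a 10 to 20 mM stock in degassed sterile water, and check that dosing doesn't shift the medium's pH.
3. On plate one, test peptide alone at 5, 15, 50, 150 and 500 µM for 24 hours. Use five wells per condition and a PBS border.
4. On plate two, try 10 to 100 µM glutamate for 30 minutes, then return the cells to saved conditioned medium, since fresh Neurobasal can itself injure mature neurons. Aim for half killing at 24 hours by LDH and microscopy, with 10 µM MK-801 as the rescue control.
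5. Next, give three tolerated doses from an hour before glutamate through recovery, repeating across three preps.

B27's antioxidants can mask protection, so try the antioxidant-free version during treatment if nothing shows. If the peptide worsens injury, add it only after glutamate washout.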